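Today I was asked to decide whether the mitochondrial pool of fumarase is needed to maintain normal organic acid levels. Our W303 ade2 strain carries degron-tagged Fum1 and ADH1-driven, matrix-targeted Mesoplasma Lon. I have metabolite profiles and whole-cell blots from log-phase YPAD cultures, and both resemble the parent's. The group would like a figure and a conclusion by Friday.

Most people would plot the fold changes and call the mitochondrial pool dispensable. I cannot, because that pool was probably never removed. In ade2 yeast, even ADH1-driven Lon leaves its targets largely intact until adenine runs short and growth slows.

I will request new cultures in synthetic complete medium with 19 mg/L adenine, started from fresh colonies and shaken at 30°C for 16–18 hours without back-dilution. Before harvest, I want reddening and a faded signal in a parallel tagged GFP strain.

Since the evidence for this timing comes chiefly from reporters, I also need to see Fum1 disappear. Its cytosolic pool could conceal that, so I will blot proteinase K-treated mitochondria.

Adenine starvation changes metabolism too, so protease-free and protease-only controls must share the medium and harvest time. For the final profiles, I prefer the protease replacing the PIM1 coding sequence, which disturbs mitochondria less but depletes less efficiently. Friday's report will say that the question remains open until depletion is verified.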